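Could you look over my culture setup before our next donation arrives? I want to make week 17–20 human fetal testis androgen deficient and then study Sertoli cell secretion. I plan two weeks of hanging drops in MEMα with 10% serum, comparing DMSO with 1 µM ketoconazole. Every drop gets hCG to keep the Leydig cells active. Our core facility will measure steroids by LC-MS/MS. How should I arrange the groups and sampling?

Take hCG out of the shared medium, and add no LH. Stimulation can hide ketoconazole's effect, possibly by compensating for a partial enzyme block, so your treated tissue might never become deficient. Your controls should manage without it, since second-trimester fragments secrete enough testosterone to show inhibition in a two-week pool.

Divide each donation among vehicle, 1 µM ketoconazole and a third group given 1 IU/mL hCG to show that the tissue responds. Keep DMSO at 0.1% throughout. Grow 1 mm³ pieces in 40 µL drops, replace all medium every 48 hours, and combine each piece's collections through day 14.

Ask the core for testosterone and androstenedione. Express suppression as 100 × (1 − treated/mean vehicle value for that fetus), and use paired tests. At your ages, expect testosterone to drop by a third or a little more.

Other laboratories have had mixed results, and the evidence for masking is thin, so verify that drop before interpreting Sertoli cell hormones. If you later need hCG, run vehicle and ketoconazole with and without it, and retain it only if suppression survives.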